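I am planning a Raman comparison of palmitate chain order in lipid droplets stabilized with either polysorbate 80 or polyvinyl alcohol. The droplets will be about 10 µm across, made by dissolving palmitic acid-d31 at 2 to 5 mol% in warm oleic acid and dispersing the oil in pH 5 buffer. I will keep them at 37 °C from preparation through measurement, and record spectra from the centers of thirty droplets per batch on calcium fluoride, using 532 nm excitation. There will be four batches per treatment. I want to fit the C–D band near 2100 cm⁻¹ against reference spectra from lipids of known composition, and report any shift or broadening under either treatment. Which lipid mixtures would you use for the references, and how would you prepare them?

My first thought is to use the droplet oil itself, palmitic acid-d31 in oleic acid, but liquid references would be inadequate if the palmitate crystallized.

Taking a melting point near 336 K and a heat of fusion near 54 kJ/mol, ideal solubility at 310 K follows from ln x = −(54,000/8.314)(1/310 − 1/336) ≈ −1.6, or about 20 mol%. That is well above 5 mol%, and the samples are never cooled, so crystals are unlikely.

Could ionization make bulk oil a poor match? At pH 5, fatty acids within the oil remain essentially protonated, and I can match dissolved water by equilibrating with buffer. Could the interface dominate? A 2 nm shell on a 5 µm radius occupies about 3 × 2/5,000 = 0.12% of the volume, and the focus is at the center. Neither stabilizer has a band near 2100 cm⁻¹, and these colorless lipids absorb too little at 532 nm for much heating. Any effect of isotopic dilution on band shape is covered by matching concentrations.

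I would therefore use 2, 3.5 and 5 mol% palmitic acid-d31 in the same lot of oleic acid, with pure oleic acid as the blank. I would weigh them into glass vials, warm under nitrogen until clear, and equilibrate against the pH 5 buffer at 37 °C. I would then measure the oil phase on calcium fluoride at 37 °C with the droplet acquisition settings.

Each droplet spectrum can be fitted with its matching reference, allowing amplitude, shift and broadening to vary, and the treatments compared using their four batch means.

I am confident that these references suit the experiment. I expect disordered, liquid chains with little or no difference between stabilizers, a result that would describe the droplet interiors.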